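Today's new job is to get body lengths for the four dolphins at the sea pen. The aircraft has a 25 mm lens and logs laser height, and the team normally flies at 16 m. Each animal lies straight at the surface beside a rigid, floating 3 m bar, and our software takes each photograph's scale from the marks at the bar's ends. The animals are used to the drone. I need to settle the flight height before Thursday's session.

Would climbing help? It does when laser height sets the scale, because tilt and bad readings over water can produce errors of a few tenths of a metre, which matter much more at 16 m than at 45 m. Our scale, however, comes from a bar in the same frame and at the same level as the dolphin. The height reading never enters the calculation, and climbing would cost detail. I will keep to 16 m, use lens-corrected overhead frames, and calculate length as 3 m × dolphin pixels / bar pixels.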